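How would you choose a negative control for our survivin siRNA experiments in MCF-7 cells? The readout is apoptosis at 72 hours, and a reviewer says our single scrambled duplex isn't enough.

I'd use two unrelated, validated non-targeting siRNAs, matched to your active duplex in chemistry and concentration, plus a seed-matched control. The reviewer's likely concern is off-target toxicity, which a scramble cannot address because it changes the seed.

1. For the seed-matched control, order a C911 version of your siRNA, with bases 9 to 11 replaced by their complements. It retains seed effects but should lose survivin knockdown, so remaining apoptosis suggests off-target activity.
2. Include untreated and reagent-only wells, and check that the non-targeting controls leave viability and survivin near those baselines at 72 hours.
3. Reproduce the phenotype with at least two non-overlapping survivin siRNAs at the lowest effective dose, usually 1 to 10 nM. Confirm knockdown by western blot at 24 to 48 hours, before extensive cell loss.

If the duplexes disagree or the reviewer wants more, rescue with siRNA-resistant survivin is the strongest evidence.

MCF-7 cells lack functional caspase-3, so use annexin V with a viability dye rather than cleaved caspase-3 or DNA laddering, and collect the floating cells too.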